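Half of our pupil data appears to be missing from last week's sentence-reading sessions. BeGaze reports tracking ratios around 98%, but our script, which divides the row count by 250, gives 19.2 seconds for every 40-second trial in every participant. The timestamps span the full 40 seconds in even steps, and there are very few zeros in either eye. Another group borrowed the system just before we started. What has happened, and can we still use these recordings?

The tracker was almost certainly recording at 120 Hz, probably because the other group changed the setting. Your 19.2 seconds multiplied by 250 is 4,800 rows, and 4,800 rows in 40 seconds is exactly 120 per second. With even timestamps covering the whole trial, nothing has gone missing. The tracking ratio is high because it only describes the samples actually taken.

To confirm, check the sample rate in the header of a raw export, or subtract successive timestamps. You should see about 8.33 ms (8,333 microseconds) instead of 4 ms. If the original IDF file turns out to be at 250 Hz, something resampled it later and you only need to export again.

Yes, you can use the recordings. Pupil responses unfold over hundreds of milliseconds, so 120 Hz is ample. Change the script to take time from the timestamps, then rerun anything defined in samples, including baselines, blink padding, filters and word-locked epochs, since those windows will have been about twice as long as intended. To combine these sessions with 250 Hz ones, clean the blinks, apply the same low-pass cutoff and resample everything to a common rate, such as 50 Hz.

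If you also analyse eye movements, fixation durations will be slightly coarser but usable, while peak velocities and durations of small reading saccades will be unreliable. Report both rates, and check that last week's participants don't all belong to one group.

Before the next session, set iView X back to 250 Hz and check the filtering, eye mode, calibration and screen geometry settings, which may also have changed. Then record a 40-second test, expecting about 10,000 rows, and have the script warn you whenever the measured rate is unexpected.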